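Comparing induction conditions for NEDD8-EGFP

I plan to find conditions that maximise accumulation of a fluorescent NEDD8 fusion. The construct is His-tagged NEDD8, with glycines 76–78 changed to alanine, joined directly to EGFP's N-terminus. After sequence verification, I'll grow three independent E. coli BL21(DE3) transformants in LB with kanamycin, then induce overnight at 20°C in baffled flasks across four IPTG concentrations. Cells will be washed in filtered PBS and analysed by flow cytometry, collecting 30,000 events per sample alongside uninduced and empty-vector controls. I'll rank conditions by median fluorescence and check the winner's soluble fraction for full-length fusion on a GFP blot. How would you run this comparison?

Fluorescence will track the fusion only if EGFP stays attached to NEDD8, so I begin with the junction. In eukaryotic cells, processing enzymes cut the NEDD8 precursor after glycine 76, which would release fluorescent EGFP. E. coli lacks that dedicated pathway, and your substitutions disrupt the cleavage site without leaving another diglycine just downstream. General bacterial proteases could still clip the protein, but a GFP blot readily separates the fusion, at roughly 37 kDa, from free EGFP at roughly 27 kDa.

Next I consider whether the fluorophore will mature evenly. EGFP needs oxygen, time and correct folding, and overnight growth at 20°C in baffled flasks favours all three. Strong induction might produce inclusion bodies that retain some fluorescence, but misfolded fusions are usually dimmer, and checking the soluble fraction would expose a winner with little intact, soluble product.

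Bacteria are much smaller than the cells most cytometers usually handle, so I also wonder about separating them from debris. Filtered PBS reduces that background, the empty-vector sample shows where nonfluorescent cells fall, and overexpressed EGFP should be far brighter than autofluorescence. Leaky expression in BL21(DE3) will show in the uninduced control. High IPTG could leave a nonproducing subpopulation, but cytometry makes that visible, and kanamycin selection generally holds overnight. The median measures accumulation in a typical cell rather than yield per litre, which is a reasonable match to your stated aim. Finally, the mutations would prevent normal NEDD8 conjugation, but nothing in this comparison requires it.

I would run the comparison as you describe, ranking the four IPTG concentrations by median fluorescence and confirming the winner on the blot. I am fairly confident that the risk of cleavage or aggregation misleading you is low, and your existing check should catch a serious case of either.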